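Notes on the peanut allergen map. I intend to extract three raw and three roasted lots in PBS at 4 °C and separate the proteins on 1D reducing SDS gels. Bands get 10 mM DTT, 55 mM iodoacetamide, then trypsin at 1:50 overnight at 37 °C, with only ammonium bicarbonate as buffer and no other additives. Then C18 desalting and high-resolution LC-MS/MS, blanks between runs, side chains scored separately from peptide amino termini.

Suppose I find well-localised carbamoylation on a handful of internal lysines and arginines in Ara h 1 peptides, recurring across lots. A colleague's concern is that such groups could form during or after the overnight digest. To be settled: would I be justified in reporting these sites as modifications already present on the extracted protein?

The obvious reading is that recurring, well-localised +43.006 Da additions were on the protein before digestion.

To form during or after the digest, they would need a carbamoylating agent. The usual one is cyanate from urea, and I use no urea at any stage. Ammonium bicarbonate yields no meaningful cyanate overnight at 37 °C, and its carbon dioxide adducts are reversible and lost on acidification. Iodoacetamide adds 57.021 Da, which is easily distinguished.

The data also offer a check. Cyanate in the digest would react with new peptide amino termini more readily than with lysine side chains, and far more readily than with arginine, so it would show up as widespread terminal modification in my separate scoring. Internal positions also fit earlier modification, since trypsin does not cut after carbamoylated lysine.

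The obvious reading holds. I would be justified in reporting these sites as present on extracted Ara h 1, listing their occurrence in raw and roasted lots and stating that the preparation was urea-free.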